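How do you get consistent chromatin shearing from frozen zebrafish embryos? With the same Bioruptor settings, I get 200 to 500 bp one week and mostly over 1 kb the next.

My best bet is that the amount of material per tube, especially yolk, varies between preps. Keep stage and embryo number constant, dechorionate, and deyolk before freezing where possible. For existing stocks, Dounce in cold hypotonic lysis buffer, then pellet and wash the nuclei, checking under the microscope that they are released. Lyse in 1% SDS buffer for ten minutes at roughly one to two million nuclei per 100 µl. SDS precipitates on ice, so make sure it is dissolved before sonicating, and dilute it to 0.1% before the IP.

The next suspect is fixation, because overfixed chromatin resists shearing. Use fresh 1% methanol-free formaldehyde for exactly ten minutes at a consistent room temperature, quench with 125 mM glycine, wash cold and snap-freeze drained pellets. Fix before freezing if you can, and thaw only once.

Third is the Bioruptor itself. Keep the water at the mark and at 4 °C without floating ice, which absorbs energy. Use the same recommended tubes and volume (100 to 300 µl in 1.5 ml tubes), and fill empty positions with water blanks. Try 5, 10, 15 and 20 cycles of 30 seconds on and 30 seconds off, on high if your model has that setting, spinning down every five cycles. Choose the fewest that give your size range.

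To separate these causes quickly, shear leftover unsonicated lysate from a good and a bad prep side by side. If they still differ, the preparation is responsible, and if diluting the bad one threefold rescues it, it was too concentrated. Continued resistance points to fixation, while failure of both points to the instrument. Without leftovers, freeze aliquots of one large prep and include one in every run.

Always reverse crosslinks, treat with RNase and proteinase K, and purify before sizing, since crosslinked chromatin runs misleadingly large. For stubborn batches, use titrated MNase followed by a few sonication cycles.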